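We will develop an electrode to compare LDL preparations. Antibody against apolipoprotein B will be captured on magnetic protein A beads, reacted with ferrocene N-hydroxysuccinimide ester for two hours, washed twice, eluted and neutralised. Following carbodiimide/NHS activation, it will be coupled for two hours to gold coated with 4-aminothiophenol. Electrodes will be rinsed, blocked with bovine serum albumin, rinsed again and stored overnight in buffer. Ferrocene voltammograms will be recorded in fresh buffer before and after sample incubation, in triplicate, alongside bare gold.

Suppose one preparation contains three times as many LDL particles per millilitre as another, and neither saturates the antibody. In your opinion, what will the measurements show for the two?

Let's follow the ferrocene first. On the beads, its ester either reacts with protein lysines or hydrolyses. Label attached to protein A stays behind, and most free label leaves in the washes. Could enough carry over to give a diffusing current? It would have to survive two electrode rinses, overnight soaking and transfer to fresh buffer, then still reach roughly micromolar concentration. That is very unlikely, so we can attribute the peak to surface label.

Next we follow the antibody through elution and coupling. Labelling consumes some amines, but attachment uses its carboxyl groups and the amines on the gold, so that route remains open. If we eluted with glycine or neutralised with Tris, those would compete during coupling, and we would need the usual exchange into a compatible buffer such as MES. Uncoupled antibody rinses away, while differences in loading are largely handled by each electrode's own starting current.

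Finally, each LDL particle carries one apoB-100, so three times the particles means three times the antigen. Most may remain in solution, but with equal incubation times and no saturation, the richer preparation deposits more. These bulky, insulating particles hinder the ion access and electron transfer needed to oxidise ferrocene.

We should therefore see the ferrocene peak fall for both preparations, with a larger fractional fall for the one containing three times as many particles. The decrease need not be three times as large, so we would recover the concentration ratio from an LDL standard curve.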